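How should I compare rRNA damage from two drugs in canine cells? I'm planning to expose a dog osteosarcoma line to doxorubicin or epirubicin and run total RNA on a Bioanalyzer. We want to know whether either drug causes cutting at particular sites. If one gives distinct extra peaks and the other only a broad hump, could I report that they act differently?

Run a Mycoplasma PCR on the cultures you extract from, including positive and negative controls, before assigning either drug a mechanism. In human A2780 cells given doxorubicin, infection turns diffuse rRNA degradation into a few sharp bands. That hasn't been established for dog cells or epirubicin, but the test is cheap enough to do for any line and drug.

Keep the samples with the hump, too, because a smear can be the true response. Extract untreated cells alongside several doses and times, and process some known-intact RNA with them. If that RNA or the ladder smears, fix the handling or run and repeat. If the controls stay intact and the hump grows with exposure, that points to treatment, although it doesn't show that the cells are uninfected.

With a negative PCR at the time of the experiment, pursue any sharp, treatment-dependent peaks as specific cleavage. With a positive one, redo both drugs in never-infected cells, or antibiotic-cured cells that retest negative, and make your comparison from those traces.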